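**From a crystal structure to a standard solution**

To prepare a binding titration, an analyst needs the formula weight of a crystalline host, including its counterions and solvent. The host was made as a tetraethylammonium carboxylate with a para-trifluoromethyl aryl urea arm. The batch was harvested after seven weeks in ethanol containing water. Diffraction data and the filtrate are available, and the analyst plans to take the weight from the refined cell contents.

A crystallographic formula contains whichever atoms the modeller assigned. Here the long wet growth may have changed CF₃ to COOH, which restrained, split fluorines can imitate. The titration would then measure a different host. Although precedent is slight, check before weighing. Search high-resolution negative electrospray spectra of the filtrate and rinsed crystals for a species 23.998 Da lighter. Omit the fluorines and look for a planar carbon with two difference peaks about 123° apart. If carboxyl is confirmed, refine oxygens, recount the cations and recalculate the formula. Use fresh material to titrate the intended host.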